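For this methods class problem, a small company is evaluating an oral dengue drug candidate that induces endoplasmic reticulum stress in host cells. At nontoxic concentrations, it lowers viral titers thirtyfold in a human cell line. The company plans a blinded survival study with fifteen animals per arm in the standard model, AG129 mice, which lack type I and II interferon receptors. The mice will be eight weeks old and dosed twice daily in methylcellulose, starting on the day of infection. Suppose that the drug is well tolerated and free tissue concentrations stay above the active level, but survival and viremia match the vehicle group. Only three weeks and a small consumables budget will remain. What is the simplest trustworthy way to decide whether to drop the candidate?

Before dropping it, you need to know whether the mice could have responded to this drug at all.

Poor exposure would ordinarily be the first suspect, but your free tissue concentrations answer that, along with doubts about the vehicle and schedule. Dosing starts on the day of infection, so treatment is hardly late. Fifteen animals per arm could miss a modest survival benefit, but anything approaching a thirtyfold effect should show in viremia. Simple cell killing is an unlikely explanation for the culture result, given the nontoxic concentrations.

The host is harder to dismiss. Endoplasmic reticulum stress can impair viral protein folding and assembly directly, but it can also amplify interferon responses. If your drug works by that second route, AG129 mice would be unable to show the benefit, however standard the model. That is a possibility rather than an established mechanism. The drug might also act differently in mouse cells, or work only in your particular line.

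Another animal study would strain your time and budget, whereas interferon dependence can be tested in the assay you already have. Repeat it in the same human line, comparing drug and vehicle with and without antibody blockade of the type I interferon receptor, in three independent experiments. Compare the drug's fold reduction within each condition, since blockade alone may raise titers. Confirm that the blockade abolishes protection by added interferon, and check viability in parallel.

If blockade largely removes the drug's effect, keep the candidate on hold, because the mouse study was not a fair test, although efficacy would remain unproven. If the effect survives, the missing receptors are an unlikely excuse, and dropping it is reasonable on your budget. I lean slightly toward the effect surviving, since this stress has direct routes to inhibiting dengue, but the odds are close enough to justify the experiment before you decide.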